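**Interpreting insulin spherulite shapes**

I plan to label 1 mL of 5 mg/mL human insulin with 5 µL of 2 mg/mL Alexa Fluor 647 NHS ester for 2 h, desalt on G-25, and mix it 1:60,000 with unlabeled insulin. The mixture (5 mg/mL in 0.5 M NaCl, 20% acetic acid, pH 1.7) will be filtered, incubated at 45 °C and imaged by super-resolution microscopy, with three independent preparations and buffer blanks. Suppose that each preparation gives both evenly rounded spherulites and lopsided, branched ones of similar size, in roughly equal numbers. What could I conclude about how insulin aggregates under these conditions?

You could conclude that insulin reproducibly forms two kinds of spherulite under these conditions, one that has grown about equally in all directions and one that has grown unevenly, with branching. Both are common products.

Their similar sizes argue against the lopsided ones simply being small, early versions of the round ones. Their recurrence in three preparations makes an accident of handling unlikely, and clean blanks would exclude particles from the buffer.

Could the dye have changed how the insulin nucleates or packs? You are adding roughly 8 nmol of dye to 860 nmol of insulin, so at most about 1% is labeled. After the 1:60,000 mixing, that is roughly one molecule in six million. Growth is therefore governed by unlabeled insulin, and such isolated dyes are not a credible cause of a shape seen in half the aggregates.

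The shapes are consistent with two growth modes operating side by side. Establishing their rates, or whether they begin from different nuclei, would require following individual aggregates over time.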